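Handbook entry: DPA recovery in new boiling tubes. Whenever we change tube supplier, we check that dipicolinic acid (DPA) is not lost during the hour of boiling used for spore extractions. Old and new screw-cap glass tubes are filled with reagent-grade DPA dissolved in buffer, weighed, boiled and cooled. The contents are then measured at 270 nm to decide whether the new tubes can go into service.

Read the solutions directly against buffer. Spore extracts can contain other absorbers that mimic DPA, which calls for individual unboiled controls and terbium confirmation. These tubes hold only pure DPA and buffer, so that background is absent.

1. Reweigh each tube and replace lost water, because evaporation raises the concentration.
2. Blank a quartz cuvette with buffer to remove their contribution.
3. Convert A270 to concentration within the standards' linear range, where the two are proportional.
4. Divide by the starting concentration to obtain recovery, and accept the new tubes if they match the old.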